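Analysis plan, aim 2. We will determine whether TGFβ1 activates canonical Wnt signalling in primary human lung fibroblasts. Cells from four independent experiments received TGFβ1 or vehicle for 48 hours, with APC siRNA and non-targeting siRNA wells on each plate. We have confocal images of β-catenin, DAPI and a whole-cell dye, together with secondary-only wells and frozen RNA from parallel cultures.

A quick comparison of nuclear brightness could report activation where there is none. TGFβ can raise β-catenin throughout a fibroblast, including its nuclear and dephosphorylated "active" pools, without inducing Wnt transcription. Our primary endpoint will therefore be the nuclear:cytoplasmic ratio, which cancels a proportional rise.

1. We will segment nuclei on DAPI and cells on the dye, defining cytoplasm as cell minus nucleus.
2. Using secondary-only backgrounds, we will calculate for each cell: (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background).
3. We will summarise ratios within experiments, compare TGFβ1 with its paired vehicle, and report both compartment intensities alongside.

APC knockdown should raise the ratio above non-targeting siRNA, showing how large a real response is. If TGFβ1 raises both nuclear intensity and the ratio, that supports activation. If both compartments brighten with a flat or lower ratio, we will report accumulation without nuclear enrichment.

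Findings on TGFβ are mixed between laboratories, so we will check either conclusion by measuring AXIN2 in the frozen RNA.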